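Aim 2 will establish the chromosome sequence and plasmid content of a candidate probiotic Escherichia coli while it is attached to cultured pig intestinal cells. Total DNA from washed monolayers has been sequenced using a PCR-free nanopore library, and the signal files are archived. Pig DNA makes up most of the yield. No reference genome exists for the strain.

Assembly input must both fail to map to pig and carry bacterial Dam methylation. Subtraction alone retains pig repeats, which can fragment the assembly and mimic plasmids. We will therefore call 6-methyladenine from the signal and evaluate Dam sites directly on each read. Initial eligibility will require three confident site calls, with a methylated fraction of at least 0.5, tuned to exclude nearly all pig-mapped reads. Depth will be calculated from eligible reads only. Because validation is limited, we will also assemble all unmapped reads and a size-matched random sample for comparison.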